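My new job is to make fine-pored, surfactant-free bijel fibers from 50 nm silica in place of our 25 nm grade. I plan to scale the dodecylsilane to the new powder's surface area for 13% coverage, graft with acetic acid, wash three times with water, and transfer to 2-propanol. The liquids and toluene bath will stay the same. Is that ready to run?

Bigger particles would normally raise fears of overdosing the silane, but I'm scaling by area.

The weaker link is going straight from an acidic reaction, through a few washes, into alcohol. Washing dilutes without guaranteeing neutrality, and a surface needn't forget its aqueous conditions once the water is gone.

The smaller grade comes out near pH 3 and gives domains about ten times larger than it does at pH 8. An adsorption-barrier argument predicts the opposite, and the true cause is unknown, so I can't assume that the effect carries over. If it does, I'd get coarse fibers and wrongly blame particle diameter.

I'll therefore add a pilot. I'll read the pH after washing, save a control, and raise aliquots to 7 and 8 with 0.1 M NaOH before their two alcohol exchanges. I'll repeat this at 17% coverage, since the best pH depends on grafting. Contact angles would probably miss the difference, so I'll choose by confocal pore size, measured from the fiber's axis outward.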